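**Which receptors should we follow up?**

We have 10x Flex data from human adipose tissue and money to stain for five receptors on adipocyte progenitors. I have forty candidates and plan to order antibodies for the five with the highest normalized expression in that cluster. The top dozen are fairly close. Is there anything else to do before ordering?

**Best answer**

Check how many probes are carrying each candidate. Flex usually adds three together, but their yields can be over a hundredfold apart. A receptor measured effectively by just one could read about three times too low relative to its rivals and miss your shortlist.

1. Take real cells from the raw probe-by-barcode matrix, combining conditions.
2. Find every probe's mean, counting zeros, and express it as a fraction of its gene's strongest probe. Distrust this for barely detected receptors.
3. Set aside probes under 0.2, using the same list throughout.
4. Average the surviving probes per gene in each cell, normalize, and rank again. Dividing by all designed probes would leave the bias intact.

Try 0.1 and 0.3 too, and favor receptors that stay high under these and your original sums, because this heuristic has no demonstrated accuracy advantage. Before paying, see whether each finalist's strongest probe lights up plausible cell types, since off-target signal can win a ranking. Also check whether rejected probes identify a small subpopulation.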